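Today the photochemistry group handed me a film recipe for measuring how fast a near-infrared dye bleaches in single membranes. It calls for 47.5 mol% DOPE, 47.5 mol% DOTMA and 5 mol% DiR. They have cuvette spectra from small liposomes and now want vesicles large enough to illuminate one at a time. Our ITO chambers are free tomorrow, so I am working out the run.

This looks very like dye-rich DOPE/DOTAP, which needs cold electroformation. There, the dye favors connected bilayers from about room temperature, and neither plasma cleaning nor a stronger field makes up for it. I therefore need a temperature where the full recipe is lamellar, since fluid chains alone are insufficient. I will swell for three hours at 3 ± 1 °C. I cannot be sure DOTMA behaves like DOTAP, so I will run an otherwise identical chamber on the bench and compare how many vesicles settle in matched glucose.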